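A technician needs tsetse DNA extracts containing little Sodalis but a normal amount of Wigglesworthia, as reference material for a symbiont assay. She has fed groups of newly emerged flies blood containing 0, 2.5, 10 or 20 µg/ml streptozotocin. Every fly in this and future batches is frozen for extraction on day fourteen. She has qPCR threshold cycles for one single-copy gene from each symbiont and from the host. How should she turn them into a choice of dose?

Start with amplification. If each PCR cycle multiplies a target by a factor E, then N starting copies reach the threshold amount T when N × E^Cq = T. Thus N = T × E^(−Cq), with both constants supplied by that target's standard curve.

Extraction yield scales host and symbiont copies together, so it cancels in the density D = N(symbiont)/N(host). The fraction remaining after treatment is therefore R = mean D(treated)/mean D(untreated), using flies of the same age and sex. The desired extract has R near zero for Sodalis and near one for Wigglesworthia.

These ratios contain no information about ovaries. That matters when treated females must found a line, because 2.5–20 µg/ml stops larval deposition after the first reproductive cycle despite normal Wigglesworthia. Breeders instead receive 0.5 µg/ml continuously. Here, however, every fly goes into the freezer on day fourteen, and the ratios describe exactly the product she needs.

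She should calculate both ratios at each dose and choose the lowest dose that depletes Sodalis enough for her assay while keeping Wigglesworthia within the untreated range.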